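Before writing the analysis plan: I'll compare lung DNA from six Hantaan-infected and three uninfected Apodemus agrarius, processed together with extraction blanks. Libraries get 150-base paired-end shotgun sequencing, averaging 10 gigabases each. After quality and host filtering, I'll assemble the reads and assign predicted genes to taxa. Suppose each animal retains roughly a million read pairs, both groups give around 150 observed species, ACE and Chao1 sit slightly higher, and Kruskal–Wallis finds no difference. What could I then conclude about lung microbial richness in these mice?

The first thing I would weigh is whether limited depth could distort the comparison. To make one group look poorer, usable depth would have to differ appreciably between groups, and yours is roughly a million pairs in every animal. Rare organisms will be missed in both, which limits the scope of the result without obviously biasing it. Subsampling to equal depth will check this. Don't treat the closeness of ACE and Chao1 as proof of completeness, though, because assembly discards many of the rare sequences those estimators rely on.

Reagent DNA could also make low-biomass lungs look alike, but it would have to supply a substantial share of the 150 species. Your extraction blanks, processed alongside and sequenced, address that directly, and nothing you describe suggests they have failed.

Provided the taxa stand above those blanks, you can conclude that you found no evidence of a difference in detectable lung microbial richness between infected and uninfected mice, with about 150 species per animal at this depth and with this pipeline. Report the individual values and the estimated difference with its uncertainty. Six versus three animals cannot establish equivalence, and similar richness does not imply that the same species are present.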